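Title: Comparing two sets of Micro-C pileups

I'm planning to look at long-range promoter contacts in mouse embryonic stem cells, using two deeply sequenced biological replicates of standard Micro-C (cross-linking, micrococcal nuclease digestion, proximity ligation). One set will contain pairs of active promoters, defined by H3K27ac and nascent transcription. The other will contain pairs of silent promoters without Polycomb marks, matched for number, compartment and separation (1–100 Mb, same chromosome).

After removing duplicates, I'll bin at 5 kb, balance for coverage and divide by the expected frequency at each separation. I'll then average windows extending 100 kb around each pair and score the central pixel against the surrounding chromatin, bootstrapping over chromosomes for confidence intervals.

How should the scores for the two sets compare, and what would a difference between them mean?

Let's start with what the score measures. Dividing by expected frequency removes distance decay, and comparing the centre with its surroundings removes broad compartment attraction. What remains is whether two promoters meet more often than their neighbouring chromatin does. Excluding Polycomb removes the main reason silent promoters would do so.

We should ask whether digestion could fake a difference, because active promoters are accessible and may yield ligatable ends differently. Balancing largely corrects such per-bin visibility. Any remainder would affect a promoter's contacts with all distant partners, drawing a cross through the pileup. To explain a central spot, the product of the two stripe enrichments would have to match it. We can check that in the same windows, and it is unlikely to account for a compact peak after balancing.

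We might also worry about sparse counts, since most 5 kb pixels are empty at tens of megabases. But a few thousand promoters supply roughly hundreds of thousands of same-chromosome pairs, enough to reveal modest enrichment in deep maps.

So we expect active pairs to score clearly higher, with a central enrichment persisting over tens of megabases, while silent pairs sit near one. That difference would mean active promoters preferentially associate on a finer scale than compartments. Most of these separations far exceed the usual reach of cohesin loops, favouring occasional clustering of active elements. Any individual pair would still meet rarely, and the comparison would not establish that transcription causes the contacts or depends on them.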